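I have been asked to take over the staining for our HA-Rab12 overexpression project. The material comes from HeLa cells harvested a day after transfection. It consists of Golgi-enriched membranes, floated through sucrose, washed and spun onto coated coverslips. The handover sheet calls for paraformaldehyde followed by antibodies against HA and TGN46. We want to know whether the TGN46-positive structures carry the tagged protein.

I should fix these coverslips directly and stain them as written. Overexpressed Rab12 did make me pause, because whole cells hold a large soluble supply of it. Fixative locks that supply in place, where it can conceal the Golgi with HA on either terminus. With intact cells, I would first open the plasma membrane with digitonin for a few minutes on ice and rinse away the cytosol. I would also check that against direct fixation, since the treatment has not worked equally well for everyone.

But these membranes have been floated and washed. The cytosol was left behind during preparation, and no intact cell remains to be opened. Detergent would bring no benefit, and the extra washes could cost me material.

I will use 4% paraformaldehyde for 15 minutes, wash, block and add both antibodies. Membranes from untransfected cells will set the HA background. Then I will score TGN46-positive structures for HA, describing the result as Rab12 that stayed attached through isolation.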